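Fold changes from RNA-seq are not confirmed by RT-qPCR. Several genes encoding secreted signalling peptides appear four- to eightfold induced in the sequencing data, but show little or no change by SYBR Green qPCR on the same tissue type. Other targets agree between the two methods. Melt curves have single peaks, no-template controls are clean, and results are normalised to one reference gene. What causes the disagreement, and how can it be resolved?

My best bet is that the two methods are measuring different RNA from those genes. A bad reference gene would shift every target, so the agreement elsewhere makes that unlikely, provided all were run on the same cDNA.

First, view the reads in IGV for each replicate, with your amplicons marked. If the increase lies in a UTR, an alternative exon or an overlapping transcript, the primers may simply miss it. Peptide genes also often belong to close families, so reads can be misassigned, or primers can amplify an unchanged paralogue. Recount using uniquely mapped coding-region reads, sequence the PCR product, and design assays for both the induced region and the peptide-coding exon. If only noncoding sequence rises, you have no evidence of increased peptide production.

Second, if the qPCR used different samples, the difference may be biological. These genes are often expressed in small cell populations or respond rapidly to handling, feeding and time of day, so one dissection can drive a large fold change. Check individual counts and markers of neighbouring tissues, and be sceptical of changes based on a few dozen reads. The fix is more replicates with matched dissection and timing.

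Third, genomic DNA can flatten the qPCR response of weakly expressed genes, while still giving a single melt peak and clean no-template controls. Run no-RT controls, which should be at least five cycles later than the samples. If they are not, treat with DNase and use junction-spanning primers. Check for 90 to 110% efficiency with a dilution series too.

The most informative bench test is qPCR on the RNA that was sequenced, with old and new primers, no-RT controls and two additional reference genes. You should see a shift of two to three cycles. If the old primers show it, the sample sets differ, and if only the new ones do, the original assay was responsible. If neither does, use probe-based digital PCR to arbitrate.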